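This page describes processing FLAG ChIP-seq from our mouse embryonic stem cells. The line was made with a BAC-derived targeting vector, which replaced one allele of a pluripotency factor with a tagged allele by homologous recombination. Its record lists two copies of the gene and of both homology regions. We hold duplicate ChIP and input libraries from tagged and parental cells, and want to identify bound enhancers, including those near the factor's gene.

Most people would start by calling peaks against input and filtering with the parental ChIP, and that is correct for this line.

1. Read the line record, because the word BAC can describe different constructs. A BAC carried as an additional transgene inflates coverage across its source interval, and peaks there must be held back pending separate evidence. This vector replaced an allele and left two copies, matching the parental cells, so that precaution does not apply.
2. Align and filter all libraries identically, so that processing creates no differences between the lines.
3. Run the caller on each ChIP with its own input, which models local background.
4. Discard sites that the FLAG antibody also recovers from parental cells, along with standard blacklist regions, since neither is good evidence of binding.
5. Retain sites on which the duplicates agree, as one-off calls are often noise.
6. Intersect these with the enhancer annotation. Treat the region covered by the targeting vector like any other, because masking it would throw away valid candidates.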